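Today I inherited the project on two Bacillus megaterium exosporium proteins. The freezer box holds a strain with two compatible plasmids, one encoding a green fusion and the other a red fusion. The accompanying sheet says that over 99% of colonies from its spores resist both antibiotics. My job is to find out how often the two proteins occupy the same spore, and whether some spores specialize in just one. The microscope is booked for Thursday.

My first thought was that both markers are present, so any spore with only one color must be a specialist. I cannot assume that. Resistance tells me nothing about whether each mother cell made and assembled each fusion. Even with excellent retention, two plasmids yield a mixture of double, single and dark spores, which would look just like the biology I am seeking.

I therefore need a new strain. I will integrate both fusions in tandem, in single copy, at the amylase locus, with a terminator between them. Each will keep its own promoter and ribosome binding site. An integrated fusion should be dimmer but label upward of nine tenths of the spores, although I must verify that for this pair.

I will pick 300 spores per independent preparation in brightfield and classify them as green, red, both or neither against untagged spores. For each class, p = count / 300, with standard error sqrt(p(1 − p)/300).

Thursday can still show me roughly where the proteins sit. The frequencies must wait for the integrated strain.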